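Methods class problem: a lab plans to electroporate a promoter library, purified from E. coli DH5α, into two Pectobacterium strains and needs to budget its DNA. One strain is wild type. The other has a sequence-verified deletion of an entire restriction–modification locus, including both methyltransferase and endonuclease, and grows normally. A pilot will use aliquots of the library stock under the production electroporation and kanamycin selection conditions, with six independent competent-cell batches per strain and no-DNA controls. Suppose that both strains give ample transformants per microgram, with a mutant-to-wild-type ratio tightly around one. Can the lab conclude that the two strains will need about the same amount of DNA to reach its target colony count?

We want the mass of DNA needed to reach a colony target, which is the target divided by transformants per microgram. So we ask whether anything could make the pilot's ratio misrepresent the production run.

We might have expected the mutant to win. DNA from DH5α carries Dam and Dcm methylation but generally lacks a Pectobacterium strain's own protective marks, and restriction can cut yields by orders of magnitude. A ratio near one could mean that the plasmids lack the recognition sites, that the system is poorly expressed, or that another barrier dominates in both strains. We would need to separate those possibilities to explain what the locus does, but they all give us the same budget. And because the pilot uses the actual library stock, its sequences and methylation are the ones the cells will meet in production.

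Could background colonies be pulling the ratio toward one? They would have to make up much of an ample count, and spontaneous kanamycin resistance on that scale would be obvious on the no-DNA plates. Could a lucky cell preparation hide a difference? Competence can vary severalfold between batches, but we have six independent batches per strain and a tight ratio, which leaves little room for that.

Next we consider scale. Yield per microgram can fall at high DNA loads, and pulse settings or recovery time can affect strains differently. Here the pilot uses production conditions, so those effects are already in the measurement, and we reach a larger total by repeating the same electroporation. Finally, a few inserts might carry restriction sites and be lost preferentially in the wild type. That bears on which promoters we recover, but any loss large enough to change the total colony budget would have moved the ratio.

So yes, we can budget about the same amount of DNA for both strains, using the measured yield. There is little risk that either will need substantially more than the other.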